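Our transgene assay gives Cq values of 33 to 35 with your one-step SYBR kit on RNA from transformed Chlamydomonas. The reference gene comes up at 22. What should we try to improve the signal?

The likeliest explanation is low transgene expression, which is common in Chlamydomonas, but first check that the signal is real. A reference Cq of 22 suggests that the RNA and reaction are broadly working.

1. Run no-template, no-RT and wild-type controls with melt curves. A matching product in the no-RT well indicates DNA, so treat with DNase. A lower-melting peak suggests primer dimers, while the correct product in water or wild type indicates contamination.
2. Test the primers on a plasmid dilution series, aiming for 90 to 110% efficiency. If they perform poorly, try an annealing gradient of 58 to 64°C and 200 to 400 nM primers, or redesign for an 80 to 150 bp product, spanning an exon junction if possible.
3. If the assay is sound, increase RNA towards 100 ng per 20 µL, within the kit's limit. Fourfold more should gain two cycles. If it doesn't, clean up the RNA to remove inhibitors.
4. For a GC-rich target, use the highest RT temperature the protocol allows. If that fails, try two-step RT-qPCR with a thermostable enzyme, or a probe assay if dimers persist.

If the signal is specific but stays late, screen independent transformants, since insertion site and silencing have large effects. If your RNA came from pooled colonies, non-expressers may be diluting the transcript. The fraction expressing varies widely between labs, so check yours, ideally by reporter activity. Start with 24 clones, or about 160 if positives are rare, and extract RNA from the best five. When comparing constructs, screen equal numbers and report the fraction expressing too. If all are weak, consider codon optimisation, RBCS2 introns or an expression strain such as UVM4.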